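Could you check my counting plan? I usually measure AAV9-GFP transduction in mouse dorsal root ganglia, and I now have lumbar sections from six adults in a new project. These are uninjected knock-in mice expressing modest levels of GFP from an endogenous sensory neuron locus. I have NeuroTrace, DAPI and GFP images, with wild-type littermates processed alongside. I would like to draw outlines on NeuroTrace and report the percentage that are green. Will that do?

Yes, that plan suits these animals. NeuroTrace becomes an unreliable way to select neurons after strong viral expression, as with high-dose intrathecal AAV9-GFP. There, some of the brightest cells can lack the stain and others can be replaced by satellite cell nodules, so you would search the GFP channel for omissions and grade the lesions. Your mice received no vector and make modest amounts of reporter from their own locus, which gives you no reason to add that work.

Start by coding the files. With GFP switched off, trace every NeuroTrace-stained neuron whose nucleus is visible, using sections spaced far enough apart that no cell is counted twice. Choose a single positivity cutoff from the wild-type ganglia, imaged at identical settings, and apply it to all the traces.

For each mouse, calculate 100 × P/N, where N is the number traced and P is the number above the cutoff. Summarize those six values with their mean and spread, treating the animal as the replicate.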